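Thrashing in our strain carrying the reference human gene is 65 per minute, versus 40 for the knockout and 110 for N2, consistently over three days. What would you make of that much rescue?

That looks like real partial rescue. You've recovered about 36% of the gap, which is unsurprising for a human gene in worms. Confirm it in an independent line, ideally alongside a known inactive version.

The limitation is your window of 25 thrashes per minute, which should reveal null variants but may miss mild ones. With a standard deviation of 15, detecting half the rescue lost takes roughly 25 worms per strain, so I'd score 15 to 20 synchronized animals on each of three days, blind, with reference and knockout every time.

If you need finer resolution, try codon optimization and introns if absent, then a stronger promoter. If the gene is on an array, move to single copy first, since mosaicism can dilute rescue.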